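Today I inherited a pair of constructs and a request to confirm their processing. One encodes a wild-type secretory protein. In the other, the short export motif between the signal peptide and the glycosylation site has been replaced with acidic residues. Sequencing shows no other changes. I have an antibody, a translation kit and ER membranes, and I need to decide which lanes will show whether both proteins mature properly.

The bands I see will come from chains with different histories. Some never enter the membranes and keep their signal peptide, worth about 0.11 kDa per residue. Others enter, are cleaved, and may gain a glycan worth 2–3 kDa. Quite different products can therefore run together.

Above all, I can't infer the glycan from the sequon. Acidic residues in this gap can prevent glycosylation while sparing cleavage. Nor should I expect removing the motif to improve access, since wild type can be glycosylated despite binding its receptor there co-translationally. I should watch for a mutant one glycan below wild type.

First I'll change the acceptor asparagine to glutamine in wild type, in the mutant, and in a cleavage-blocked construct. These give me a glycan-free standard, a double mutant and an uncleaved standard.

Next I'll translate all five with membranes and compare portions with and without proteinase K. Precursor can follow membranes into my immunoprecipitates, so I'll assign only protected bands. They need adjacent lanes and a long run. For a protein around 45 kDa, I'd run off the 17 or 26 kDa marker.

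If the mutant aligns with the glycan-free standard and double mutant, under wild type, I'll call it cleaved but unglycosylated. If it runs above the double mutant, it has a glycan. If the double mutant and glycan-free standard separate, I'll use the uncleaved standard to decide between failed cleavage and altered charge.

Then I'll digest with Endo H. Wild type should fall, and an unglycosylated mutant should stay still. A mutant that falls was glycosylated. That is quite possible, because the evidence for loss is thin, its cause is untested, and outcomes differ among mutants and labs.

Finally, if the glycan is gone, I'll check that the glycan-free standard binds and is secreted, and compare it with the double mutant before blaming the motif for anything. Removing the site can itself strengthen receptor crosslinking, and putting a photocrosslinker at the acceptor would remove the glycan too.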